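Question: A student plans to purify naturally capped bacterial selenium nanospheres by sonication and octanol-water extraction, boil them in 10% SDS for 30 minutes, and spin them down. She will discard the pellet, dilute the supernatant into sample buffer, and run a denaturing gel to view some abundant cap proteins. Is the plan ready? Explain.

Model answer: Boiling will unfold the proteins, but a denaturing gel requires that anyway.

The plan also strips a protective layer, and the amount stripped is a poor guide to whether particles stay apart. Mild 2% Triton X-100 removes less of this lipid-rich cap yet can cause more clumping, while size after SDS varies inexplicably. Laboratories disagree, so work on the treated particles requires separate checks of composition and aggregation.

That difficulty arises only when something is inferred about the particles left behind. Here they are thrown away. She needs only to release protein, and these conditions remove most of it. Since she seeks some abundant proteins, the particles need not end up bare. She should boil, spin and load the gel as planned.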